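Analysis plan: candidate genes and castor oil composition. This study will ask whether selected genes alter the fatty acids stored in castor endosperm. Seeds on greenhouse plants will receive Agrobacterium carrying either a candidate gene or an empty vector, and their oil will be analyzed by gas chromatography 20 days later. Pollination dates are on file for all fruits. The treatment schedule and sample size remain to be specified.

The primary comparison will use seeds injected about 40 days after pollination, when oil synthesis peaks. Treatment at 20–30 days would start expression sooner, but almost all those seeds would abort before sampling. Even with dilute bacteria and a pressure-release hole, we will budget for losing 50–60% of fruits. The number injected per construct will equal the number required divided by (0.4 × the expected fraction of survivors expressing it). Controls will be matched for age, and each group's abortion rate will be reported at harvest, because unequal survival can bias the comparison.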